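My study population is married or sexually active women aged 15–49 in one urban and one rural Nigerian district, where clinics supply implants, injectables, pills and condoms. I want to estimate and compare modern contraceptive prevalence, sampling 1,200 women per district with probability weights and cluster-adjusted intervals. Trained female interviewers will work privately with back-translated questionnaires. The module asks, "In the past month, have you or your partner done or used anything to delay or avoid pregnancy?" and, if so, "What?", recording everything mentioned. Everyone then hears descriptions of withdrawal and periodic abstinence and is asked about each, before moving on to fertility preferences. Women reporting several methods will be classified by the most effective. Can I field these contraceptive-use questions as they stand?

The quantity required is the proportion of women using a modern method, so the test is whether every such user has a reliable route to being recorded.

Private interviews with female interviewers address disclosure, back-translation addresses literal meaning, and weights and cluster adjustment address the sampling. Assuming 20% prevalence and a design effect of two, 1,200 women give a 95% interval of about ±3 percentage points per district and ±4.5 for the difference. Any reporting error should be judged against those margins.

Probing for withdrawal and periodic abstinence cannot displace a reported modern method, because the most effective method takes priority. However, it cannot be relied on to recover an unreported one. Modern use is recorded only if a woman says yes to the opening question and then volunteers the method.

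That question asks what was done or used in the past month. An implant lasts three to five years, and an injection lasts two or three months. Nearly all implant users, and half to two-thirds of injectable users, will therefore have received nothing during that month. Many will understand that continuing protection counts, but some may sincerely answer no. The same applies to sterilisation and intrauterine devices, while condoms regarded as infection protection may also go unmentioned. These women would be classified as non-users or traditional users, with no later question to correct the error.

The size of this loss is unmeasured here, and results elsewhere differ on whether asking about each method recovers many modern users, but missing one user in five would turn 20% into 16%, a bias larger than the district's sampling margin. It need not cancel in the comparison, since a district relying more on implants and injectables could lose more users. Neither weighting nor a larger sample would repair it.

The questions should therefore be amended before fielding. Keep the opening question, then extend the describe-and-ask sequence to every modern method for all women, whatever their first answer. Ask explicitly about an implant or device now in place, an injection still in effect and either partner's sterilisation, and classify from the combined answers.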